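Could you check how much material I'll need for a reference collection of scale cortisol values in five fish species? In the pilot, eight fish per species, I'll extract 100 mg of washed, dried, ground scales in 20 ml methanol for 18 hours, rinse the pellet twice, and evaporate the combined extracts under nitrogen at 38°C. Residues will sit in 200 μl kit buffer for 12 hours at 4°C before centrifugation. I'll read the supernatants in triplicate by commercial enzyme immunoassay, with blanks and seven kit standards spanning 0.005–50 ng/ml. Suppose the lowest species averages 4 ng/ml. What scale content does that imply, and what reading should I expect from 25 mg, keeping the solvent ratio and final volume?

I'll start with the amount in the tube. A reading of 4 ng/ml in 0.2 ml represents 0.8 ng of cortisol recovered from 100 mg of scales.

That conversion assumes the extract behaves like the standards. Cortisol kits are generally developed for fluids such as saliva, urine or extracted plasma, and rely on dissolved, accessible cortisol, a suitable pH, and little solvent or lipid. Does a scale extract qualify? Scales are mostly collagen and calcium phosphate, neither of which dissolves appreciably in methanol. Washing removes mucus, evaporation removes solvent, and the buffer soak and centrifugation leave a buffered, clarified sample.

I still wonder about co-extracted substances altering antibody binding, since each millilitre represents 500 mg of scales. A modest bias is possible, but the signal would have to be overwhelmingly artefactual for a fourfold reduction in material to take it out of range. That seems unlikely for washed, low-fat tissue, and using 25 mg also cuts the interfering material fourfold. Dilution parallelism and spike recovery for each species would document accuracy for the reference values, but I see no reason to alter the estimate.

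The implied content is 8 pg/mg, or 8 ng/g of dry scale, uncorrected for recovery. Extracting 25 mg in 5 ml methanol should give 0.2 ng in 200 μl, reading about 1 ng/ml. That is 200 times the lowest standard and comfortably within the curve, so 25 mg per fish should suffice even for individuals well below average. The volume covers triplicates if the kit takes 50 μl per well.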